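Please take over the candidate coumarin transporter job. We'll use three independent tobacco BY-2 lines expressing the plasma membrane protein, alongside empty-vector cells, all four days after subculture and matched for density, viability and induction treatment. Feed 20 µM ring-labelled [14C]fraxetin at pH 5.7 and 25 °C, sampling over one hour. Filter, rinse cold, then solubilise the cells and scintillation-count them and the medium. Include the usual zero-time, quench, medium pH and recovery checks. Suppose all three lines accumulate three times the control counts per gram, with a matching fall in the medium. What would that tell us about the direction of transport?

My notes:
The counter follows carbon-14, so I need to consider whether extra label on the filter could mean anything besides extra entry. Fraxetin is a catechol, and it could oxidise or complex with iron and stick to cell walls. But the empty-vector cells have the same walls, age, medium and induction treatment, and zero-time samples cover immediate binding and carried-over liquid. Slower deposition would have to triple specifically in all three expressing lines, and nothing here suggests that. Binding to the transporter itself could hardly deplete a 20 µM solution measurably.

At pH 5.7 much of the fraxetin will be neutral, so some should diffuse in and be retained in the more alkaline cytosol. That supplies a background in every line. A difference in external acidity could shift it, but medium pH is being checked, and density and viability are matched. Three independent lines also make an insertion effect on cell physiology unlikely.

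Metabolism deserves the longest look, because tobacco cells readily glucosylate hydroxycoumarins and store the products in the vacuole. Much of what I count may no longer be free fraxetin. Still, the ring label stays with those products, and the glucosyltransferases are inside the cell, so trapped label had to cross the plasma membrane first. Trapping would prevent me from claiming transport against a concentration gradient, but it leaves the direction unchanged.

Could an exporter produce this pattern? At the plasma membrane, pumping out fraxetin or its conjugate should lower cell counts and leave more in the medium, the opposite of the supposed result. A tonoplast pump could raise cell counts, but that isn't where this protein sits. The matching loss from the medium, with quench and recovery checked, supports real redistribution.

I'll run the assay unchanged and read that outcome, with good confidence, as the protein promoting net fraxetin uptake into the cells under these conditions.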